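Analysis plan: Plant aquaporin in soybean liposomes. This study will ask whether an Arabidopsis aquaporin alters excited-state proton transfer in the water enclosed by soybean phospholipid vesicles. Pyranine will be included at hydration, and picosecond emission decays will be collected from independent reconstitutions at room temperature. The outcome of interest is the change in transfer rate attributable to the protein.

**Primary comparison.** We will calculate Δk = k(aquaporin vesicles) − k(protein-free vesicles), with loading matched. The aqueous constant of about 9 ns⁻¹ will not be assumed. Enclosure roughly halves the apparent rate in 130–140 nm POPC vesicles holding 2 mM dye in succinate and magnesium buffer. This is not established for soybean lipids, but could mimic an aquaporin effect.

**Sample eligibility.** Only preparations gel-filtered on Sephadex G-25 after reconstitution will qualify, because untrapped dye obscures slowing.

**Estimation.** Initial decays at 470 nm, excited at 400 nm, will be fitted by instrument-response reconvolution. The rate will vary freely from a tentative 5 ns⁻¹.

**Checks.** We will analyse dilute dye in water and a thin cell of lipid-free loading solution at lumenal pH identically. A water rate far below 9 ns⁻¹ will trigger correction of the response or fit. These controls cannot demonstrate membrane binding.

**Decision rule.** If both solutions and refiltered protein-free vesicles agree near 9 ns⁻¹, we will accept that baseline. Otherwise, we will use the rate measured in the protein-free vesicles.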